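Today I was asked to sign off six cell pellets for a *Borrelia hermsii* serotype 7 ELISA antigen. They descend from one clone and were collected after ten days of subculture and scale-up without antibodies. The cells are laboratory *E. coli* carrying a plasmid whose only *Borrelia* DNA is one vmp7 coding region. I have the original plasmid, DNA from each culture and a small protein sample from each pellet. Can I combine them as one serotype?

A hasty verdict would wrongly label these pellets as probable serotype mixtures because they contain Vmp and took ten days to grow. That concern belongs to live *B. hermsii*, which copies silent vmp sequences into its expression locus whether or not antibodies are present. With that organism, I would want an early harvest and a careful search for variants.

My cells are *E. coli* with one cloned coding region. They have no silent vmp archive to copy from, so they cannot switch serotype. I can use the normal checks for a recombinant protein.

First, I will check the labels and culture records, including that plasmid selection was maintained. Plasmid loss could lower the yield.

Second, I will digest the plasmid from each culture and run it beside the original. I expect the same bands, at the sizes given by the map.

Third, I will sequence across each insert and its junctions to confirm the gene and reading frame. Ordinary Sanger reads are enough. I will repeat any unreadable trace and set aside a culture with a confirmed mutation or the wrong insert.

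Fourth, I will run the protein samples on an SDS gel and immunoblot them with an antibody to Vmp7, using host cells with empty vector as the negative control. I want a band of the predicted size with little degradation.

Fifth, I will combine the passing pellets, purify the protein by our standard procedure and measure its purity and concentration. Known positive and negative sera will show whether the lot performs properly in the ELISA and whether residual host protein causes background.

I have no reason to repeat the growth on a shorter schedule or sequence dozens of clones in search of other serotypes. If these checks pass, I will sign off the pool as serotype 7 antigen.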